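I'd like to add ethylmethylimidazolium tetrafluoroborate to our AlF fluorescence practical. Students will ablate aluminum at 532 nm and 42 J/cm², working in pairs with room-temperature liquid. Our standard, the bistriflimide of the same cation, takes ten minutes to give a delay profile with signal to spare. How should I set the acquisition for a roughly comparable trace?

One would normally reuse the standard's settings. That assumes a similar response from a different compound, and it fails whenever the newcomer is much less productive. Anions can differ more than tenfold in this reaction: triflate gives just 0.07–0.10 of bistriflimide's AlF, even with similarly exposed CF₃ groups, so copied settings could leave it buried in noise.

Your anion is tetrafluoroborate, though, and its measured response with this projectile and cation is about equal to bistriflimide's, despite its far lower fluorine exposure. A working range of 0.9–1.3 is comfortably covered by your spare signal. Use the same ten minutes and the same fluence, and have the students record their delay profiles exactly as they do for the standard.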